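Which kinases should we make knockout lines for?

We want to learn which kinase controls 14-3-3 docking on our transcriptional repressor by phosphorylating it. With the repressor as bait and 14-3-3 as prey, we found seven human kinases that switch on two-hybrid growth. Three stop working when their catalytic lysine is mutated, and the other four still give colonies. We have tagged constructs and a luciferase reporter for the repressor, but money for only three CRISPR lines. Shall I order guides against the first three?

Best answer: Hold the order, because the kinase you want could be among the other four. 14-3-3 binds many kinases, so a kinase may hold bait and prey together while also phosphorylating the bait. If that bridge is enough to drive the sensitive yeast reporter, you get colonies with or without catalysis. Choose your knockouts this way.

1. Repeat all seven with dead-kinase and empty-prey controls. Remove any that fail to repeat or grow without prey. Where the dead mutant works, write "activity not required in yeast; phosphorylation undetermined" and keep the hit.
2. Test both forms of each kinase for co-immunoprecipitation with 14-3-3. Binding makes a bridge plausible but leaves phosphorylation open.
3. For every surviving hit, express the repressor in mammalian cells with active kinase, dead kinase or empty vector, and confirm comparable expression. Immunoprecipitate the repressor and divide its phosphoprotein stain signal by its total protein signal.
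4. Pull the repressor out of equivalent lysates with immobilized recombinant 14-3-3, and divide bound repressor by input.
5. Shortlist kinases whose active form lifts both ratios above both controls by more than replicate variation, whatever the mutant did in yeast. This is the result that should decide your spending. Call negatives "not detected", since the stain can miss one site among many.
6. Titrate active and dead versions of the shortlisted kinases in your luciferase assay. Begin with any that needed activity in yeast and do not bind 14-3-3, as they are simplest to interpret.

Your favored three need these tests too, since needing activity in yeast does not guarantee bait phosphorylation in human cells. There is too little evidence to say how often the systems disagree.

Then order your guides. The knockouts will address physiological relevance, which overexpression cannot. Identifying the site will still take a non-phosphorylatable repressor mutant, and showing direct phosphorylation will take purified proteins.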